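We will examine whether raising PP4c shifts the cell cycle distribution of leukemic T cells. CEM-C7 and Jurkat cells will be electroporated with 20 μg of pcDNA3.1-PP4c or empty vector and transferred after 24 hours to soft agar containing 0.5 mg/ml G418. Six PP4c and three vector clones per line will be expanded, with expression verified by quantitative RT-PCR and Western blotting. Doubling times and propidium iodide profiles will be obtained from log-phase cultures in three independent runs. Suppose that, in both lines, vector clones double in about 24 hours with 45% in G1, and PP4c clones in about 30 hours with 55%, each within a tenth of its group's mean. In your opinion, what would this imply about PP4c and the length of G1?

I first need to turn percentages into hours, since a larger G1 share could simply mean that the other phases had shortened. Log-phase cultures are enriched for young cells, so I estimate G1 as the cycle time multiplied by −log2(1 − f/2), where f is the G1 fraction. That gives roughly 9 hours for vector clones and 14 for PP4c clones, leaving about 15 and 16 hours for S, G2 and M together.

Could I be looking at the quirks of a few picked clones? Single-cell clones certainly vary, but the vector clones went through the same agar and G418 selection. The stated spread puts them at no more than 26.4 hours and the PP4c clones at no less than 27. Chance would have to make all six PP4c clones slower than all three controls, which is about one in 84 for independent clones, and then do so again in the second line. I find that implausible.

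I also wonder about cell death, because doubling time measures net growth. Losing roughly 13% of cells a day would stretch a 24-hour cycle into a 30-hour doubling time. That is conceivable with an overexpressed phosphatase, but death spread across the cycle would not raise the G1 share. Even in that case, 55% implies a G1 of about 11 hours, still longer than the control. Erasing the difference would take substantial death specifically after G1, and nothing here points to that. The sub-G1 region of the profiles offers a rough check.

I would therefore read this as evidence that raised PP4c lengthens G1 in both lines, from roughly 9 to 14 hours if death is minor, accounting for most of the slower doubling. Those are population averages, with any G0 cells counted as G1, but the direction of the effect is well supported.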